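Feeding a compound to plant cells and measuring what is inside should reveal which way a transporter moves it. But I've been reading that cells attach sugars to phenolics, creating a store the ordinary assay overlooks. An exporter can drain that store while the free compound rises, and so be mistaken for an importer.

A typing test for *Staphylococcus aureus* is likewise meant to flag livestock strains. It knows only the lineage prevalent in Europe and North America, so a separate animal lineage in China comes out as human.

In both, the recognisable portion gets mistaken for the whole.

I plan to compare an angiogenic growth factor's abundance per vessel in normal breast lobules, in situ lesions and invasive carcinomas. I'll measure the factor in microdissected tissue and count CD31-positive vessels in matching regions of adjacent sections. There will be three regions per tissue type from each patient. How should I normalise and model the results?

My divisor is a supposed total obtained with one probe across three tissue states. If the mixture of forms shifts, it will move even when the true total doesn't. CD31-positive vessels are my free compound, or my familiar lineage, and lobular capillaries may be the uncounted remainder. Too small a divisor would inflate the factor per vessel in normal tissue, perhaps concealing a rise in cancer. Unlike sugars on a compound, this difference can't be removed with an enzyme, so I need a second marker.

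Most normal lobular capillaries can carry CD36 with no detectable CD31 or von Willebrand factor, while carcinoma vessels are largely CD31-only. Since other groups get mixed results, I'll check before fitting anything. I'll co-stain, exclude adipocytes, and verify CD36-only profiles by single-file red cells and laminin. With regions nested within patients, I'll then model the factor divided by the sum of CD36-only, CD31-only and double-positive vessels.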